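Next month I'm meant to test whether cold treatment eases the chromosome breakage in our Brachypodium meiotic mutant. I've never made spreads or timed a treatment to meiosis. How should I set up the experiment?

Compare mutant and wild-type siblings at normal temperature and in the cold, with at least five plants per group, and spend this month practising staging and spreads on wild type. Sow in weekly batches so that some plants are ready when you are.

Meiosis occurs while the spike is still largely enclosed in the sheath. Squash one anther per floret in acetocarmine, and record anther length and tiller appearance against stage. Fix the remaining anthers overnight in fresh 3:1 ethanol and acetic acid. Digest in about 1% each of cellulase and pectolyase at 37°C, trying 1 to 2 hours, then spread in 60% acetic acid and stain with DAPI. The anthers are tiny, so keep them in their florets until spreading.

I would start with 12°C against 22°C, matching light and day length, and add 8°C if space allows. Tag tillers and move them before meiosis, so that break formation and repair both happen in the cold. Because cold slows meiosis, sample after about 3, 5 and 7 days and compare matched stages. If you see no effect, try a longer or colder treatment.

Score fragments and bridges blind in about 30 anaphase I or telophase I cells per plant, treating plants as replicates. If your mutant completes both divisions, base your conclusion on at least 50 further cells per group at anaphase II to early telophase II, since broken chromatids may look whole while still joined to their sisters. Count fragments per cell so that a partial improvement shows. Count metaphase I bivalents too (five in diploid B. distachyon), since less breakage with more univalents could mean fewer breaks formed rather than better repair.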